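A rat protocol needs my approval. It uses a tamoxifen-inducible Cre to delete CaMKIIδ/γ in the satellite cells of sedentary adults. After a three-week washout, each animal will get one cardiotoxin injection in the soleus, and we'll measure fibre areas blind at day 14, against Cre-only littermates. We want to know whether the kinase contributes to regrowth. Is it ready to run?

I notice that nothing tests whether the disabled state is really zero. When an activity is merely reduced, the remainder may cover the whole demand. Bacteria need so little biotin that a badly crippled enzyme for making it can, if overproduced, keep them growing, so its catalytic residue seems unimportant.

In these rats, resting stem cells will seldom divide, and may enter repair with their old kinase. Any deficit would shrink, and we might report no role.

In mice, CaMKII can remain in quiescent satellite cells three months after deletion. That finding is preliminary, and for rats only a suspicion, so I want a blot of freshly isolated satellite cells after washout. If the protein is gone, one injury will do. Otherwise I won't rely on waiting. We'll injure once to dilute it, allow full regeneration (piloting the eight weeks used in mice), confirm loss in myoblasts from a separate cohort, and measure fibres after a second injury.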